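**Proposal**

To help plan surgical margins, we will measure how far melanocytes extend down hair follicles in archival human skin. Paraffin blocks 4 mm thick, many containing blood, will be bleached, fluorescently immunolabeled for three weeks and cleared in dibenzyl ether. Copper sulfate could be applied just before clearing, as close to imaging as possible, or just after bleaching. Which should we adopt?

**Review**

These options differ in whether the label is present during background removal. A treatment that suppresses a specimen's own glow may also suppress a marker it encounters, and the faintest features are then lost first.

With the late option, copper meets labeled melanocytes. In thick cleared tissue this can weaken specific staining, probably through an effect on the fluorophores. Sparse cells deep in a follicle could go unseen, making the extension look shallower than it is. Treating close to imaging offers no compensating advantage, because early suppression persists through weeks of processing.

Choose copper after bleaching and before any antibody. Specify rinsing out the peroxide, then three hours in darkness in 10 mM copper sulfate and 50 mM ammonium acetate, pH 5, with two hour-long PBS washes and one overnight to follow.

As other labs' results are mixed, add a pilot on matched pieces with and without pretreatment, including no-primary controls. Require lower background and preserved background-subtracted signal, at surface and center under the same settings, before committing the collection.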